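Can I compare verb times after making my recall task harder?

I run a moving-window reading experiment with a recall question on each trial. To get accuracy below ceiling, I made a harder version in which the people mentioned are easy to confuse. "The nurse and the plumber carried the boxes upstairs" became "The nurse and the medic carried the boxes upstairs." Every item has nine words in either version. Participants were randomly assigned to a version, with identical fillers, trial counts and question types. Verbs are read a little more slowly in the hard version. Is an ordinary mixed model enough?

In a moving-window display, time spent on a word can depend on how long the whole sentence is. When people make recall harder by adding material, the unchanged words can take around a quarter less time, which could swamp a modest slowdown. You replaced a word, however, and both versions have nine, so that concern does not apply. An ordinary mixed model is enough.

Code easy as −0.5 and hard as +0.5, standardize trial number, and fit log(RT) ~ version * trial + (1 | participant) + (1 | item) to the verbs. Add a by-item slope for version if the data support it. Convert the version coefficient b to a percentage with 100 × (exp(b) − 1), and report its confidence interval. Analyze accuracy with a logistic mixed model to confirm that recall really became harder.

As with any substitution, check the frequency and letter counts of the swapped nouns, since their effects can spill onto the verb. With random assignment and the same procedure, you can interpret a reliable slowdown as an effect of your noun change.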